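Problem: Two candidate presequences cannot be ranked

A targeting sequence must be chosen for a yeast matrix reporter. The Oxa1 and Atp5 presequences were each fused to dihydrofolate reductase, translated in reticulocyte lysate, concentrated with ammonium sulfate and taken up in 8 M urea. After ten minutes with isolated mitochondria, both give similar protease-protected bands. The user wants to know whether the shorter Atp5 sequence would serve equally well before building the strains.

Do not choose from these bands. Precipitation and urea can help the weak Atp5 presequence while hindering the strong Oxa1 presequence, probably by stripping away its cytosolic targeting factors. Together, these effects can hide a real difference. Repeat with both precursors left in undiluted lysate, adding each last to warm, energised mitochondria and mixing immediately. Include controls without membrane potential. Rank by protected mature signal divided by input, corrected for methionines lost on cleavage, and confirm the winner in cells. Save denaturation for loading substrates that demonstrably gain from it.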